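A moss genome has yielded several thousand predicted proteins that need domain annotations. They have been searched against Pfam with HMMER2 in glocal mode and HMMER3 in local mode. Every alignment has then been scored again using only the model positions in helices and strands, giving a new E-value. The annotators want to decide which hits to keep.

Give each program its own empirically calibrated cutoff. The need follows from how hits reach the output.

An alignment's score divides into a fold-critical sum and a remnant. Glocal alignment forces loops to align, so removing their penalties might seem to flatter HMMER2's errors most. But only reported hits get rescored. HMMER3 reports prefiltered, high-scoring fragments, while HMMER2 also reports many poor full-length alignments. Probably partly for this reason, HMMER3's wrong hits end up looking more significant.

The relevant probability is therefore P(fold-critical E ≤ t, given a wrong hit reported by this program). To estimate it, map known structural superfamilies to all their models, search their sequences against the whole library, and rescore. Hits to other models are negatives. For each program,

FPR(t) = reported negatives with fold-critical E ≤ t / all reported negatives.

Setting both rates to your target yields two cutoffs. Expect HMMER3's to be roughly 100 to 1,000 times smaller. That range rests on limited evidence, so verify error rates and sensitivity on held-out superfamilies before annotating the moss.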